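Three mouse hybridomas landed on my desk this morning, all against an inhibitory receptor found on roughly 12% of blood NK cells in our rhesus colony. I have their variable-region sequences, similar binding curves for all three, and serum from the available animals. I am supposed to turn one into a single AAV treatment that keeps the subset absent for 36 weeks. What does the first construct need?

It probably needs less engineering than I first imagined. I keep thinking of vectored HIV antibodies being cleared within weeks, but they are unusually mutated, and mutation tracks with anti-drug antibodies (ADA). Mouse origin alone doesn't rule out 36 weeks. I won't risk affinity through grafting, or distort NK biology with immunosuppressants, before trying a straightforward chimera.

I'll favor the clone nearest its own germline and leave its variable domains alone. They go onto rhesus constant regions, using IgG1-LS with a C-terminal heavy-chain tag. I'll drive expression with CMV enhancer/chicken beta-actin, separate the chains with furin-P2A, and add three miR-142 target sites to the 3′ untranslated region to limit expression in antigen-presenting cells.

A few AAV9-seronegative animals whose allotypes all bind will get 3 × 10^12 genome copies/kg of AAV9, split among six intramuscular sites. I'll follow serum antibody, ADA, and targets, including tag-coated cells. Rising ADA together with collapsing antibody and returning targets would send me back to engineering.

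The precedent is just one antibody, and SIV infection may have softened later ADA, so I'll follow uninfected animals for the whole period.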